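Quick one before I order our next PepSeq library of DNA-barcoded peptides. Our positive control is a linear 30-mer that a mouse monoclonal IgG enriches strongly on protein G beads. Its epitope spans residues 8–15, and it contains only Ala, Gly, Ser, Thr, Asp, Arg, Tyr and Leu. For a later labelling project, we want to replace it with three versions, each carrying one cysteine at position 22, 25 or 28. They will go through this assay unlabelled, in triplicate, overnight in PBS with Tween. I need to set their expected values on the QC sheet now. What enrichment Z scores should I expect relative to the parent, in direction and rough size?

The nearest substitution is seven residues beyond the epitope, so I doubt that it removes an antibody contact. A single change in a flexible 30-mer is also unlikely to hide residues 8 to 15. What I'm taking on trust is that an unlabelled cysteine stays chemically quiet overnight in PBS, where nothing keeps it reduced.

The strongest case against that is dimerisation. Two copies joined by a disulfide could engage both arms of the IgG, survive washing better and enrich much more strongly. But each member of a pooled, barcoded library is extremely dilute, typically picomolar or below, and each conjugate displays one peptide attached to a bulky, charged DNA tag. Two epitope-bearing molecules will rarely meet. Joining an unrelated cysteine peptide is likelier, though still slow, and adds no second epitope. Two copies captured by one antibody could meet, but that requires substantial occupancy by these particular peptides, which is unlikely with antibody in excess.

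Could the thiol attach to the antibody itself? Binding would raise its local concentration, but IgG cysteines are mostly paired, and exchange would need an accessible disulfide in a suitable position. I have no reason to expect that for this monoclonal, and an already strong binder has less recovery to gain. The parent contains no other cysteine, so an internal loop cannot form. These versions are meant to replace the parent as the positive control, so a loss would matter more than a gain, and I have mainly argued against a gain. Could a cysteine reduce recovery with the epitope intact? It has to pass through synthesis and barcode coupling as well as the incubation, and I can't show that it is inert throughout. Equally, nothing in those facts tells me it does harm.

It took experimental measurement to reveal the tendency: introducing a cysteine usually depresses Z scores, regardless of its distance from the epitope. The cause is unresolved, with disulfides merely a candidate. Evidence across antibodies is sparse, which makes this a sensible default without a transferable correction factor.

I would enter "lower than parent, probably still positive" for positions 22, 25 and 28 alike. Giving them the parent's value risks flagging a healthy assay as faulty. Retain the parent for the first run, and set the size of the expected reduction from the triplicate ratios before retiring it.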